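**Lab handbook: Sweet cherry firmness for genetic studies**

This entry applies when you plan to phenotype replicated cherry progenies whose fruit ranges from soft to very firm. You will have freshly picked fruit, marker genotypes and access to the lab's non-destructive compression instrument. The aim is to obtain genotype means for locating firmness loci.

1. Measure each cherry both ways, with compression first and trained assessors' nine-point skin and flesh scores afterwards. In strawberry, such scores reveal associations that a compression tester misses. That evidence is narrow, so cherries need checking.

2. Compare heritability, Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate number. Correlation between methods doesn't show equal genetic signal.

3. Correlate genomic predictions with held-out genotype means, because this shows how well markers predict each trait.

4. Keep the scores primary unless the instrument matches them in steps 2 and 3.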